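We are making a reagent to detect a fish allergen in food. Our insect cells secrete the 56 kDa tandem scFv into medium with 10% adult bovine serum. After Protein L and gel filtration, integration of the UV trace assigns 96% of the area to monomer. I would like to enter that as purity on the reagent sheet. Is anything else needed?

Peak area can overstate purity here. Protein L supposedly ignores bovine immunoglobulins, yet IgG, albumin–product complexes and kappa chains can carry over, and the roughly 50 kDa kappa species travels with monomer. The evidence comes from plasma and is limited, so test your own eluate by bovine IgG ELISA.

If IgG is present, apply the neutralized eluate to Protein G and collect the unbound material, since your reagent lacks an Fc. After gel filtration, judge each fraction by albumin blot and a silver-stained nonreducing gel that separates 50 from 56 kDa.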